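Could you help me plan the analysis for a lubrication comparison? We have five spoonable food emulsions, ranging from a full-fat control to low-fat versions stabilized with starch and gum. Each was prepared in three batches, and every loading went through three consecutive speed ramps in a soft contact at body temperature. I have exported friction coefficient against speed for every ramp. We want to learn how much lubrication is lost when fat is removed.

Most people would first discard ramp 1 as running-in and average the remainder. That can almost erase the loss you want to measure, because repeated shearing can lower friction more in thickened low-fat emulsions than in the control.

1. Keep every ramp, and group the curves by product and ramp number.
2. Within each group, calculate the mean and standard deviation across fresh loadings at every speed.
3. Subtract the control's mean for the matching ramp.
4. Report the ramp 1 difference for nearly intact product and the later differences for progressively worked product.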